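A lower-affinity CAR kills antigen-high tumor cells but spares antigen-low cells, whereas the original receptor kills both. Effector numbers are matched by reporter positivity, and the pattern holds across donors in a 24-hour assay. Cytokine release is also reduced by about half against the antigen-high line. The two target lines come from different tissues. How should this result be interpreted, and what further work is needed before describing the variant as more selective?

The variant probably needs more antigen to trigger, but halved cytokine release could also mean it is simply weaker, and unrelated lines differ in susceptibility to killing. Before calling it more selective, I would do the following:

- Compare surface CAR levels, since matching reporter positivity doesn't match expression, and less receptor can mimic lower affinity. If you lack an affinity-independent stain, a CD3 zeta western blot roughly compares total CAR protein, though not surface display.
- Test one knockout line re-expressing graded antigen levels, quantified as molecules per cell.
- Titrate both CARs from about 10:1 to 1:10, measuring cytokines at 24 hours and killing through 72 hours.
- Mix labeled high and low targets to check that sparing survives nearby activation.
- Confirm tumor control on rechallenge and sparing of relevant primary normal cells.

The claim holds if the variant spares low targets at doses giving equal killing of high targets. If fewer original CAR cells reproduce the pattern, it is reduced potency.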